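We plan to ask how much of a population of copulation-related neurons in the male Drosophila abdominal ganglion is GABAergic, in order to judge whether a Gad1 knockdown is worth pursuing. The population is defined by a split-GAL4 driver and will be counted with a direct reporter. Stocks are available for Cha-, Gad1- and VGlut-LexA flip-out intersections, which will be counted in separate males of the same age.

The GABA-positive fraction will be measured within the parent genotype. Dividing the Gad1 intersection count by the parent count would assume that the former is a subset of the latter. In adult females, one abdominal ganglion line has a Gad1 count that looks like a reasonable subset, although its three major intersections sum to nearly double the parent. This has not been established in males, so the plan includes a check.

1. We will prepare the parent and all three intersections, using about six ganglia for each genotype.
2. All ganglia will be stained for the reporter, GABA and nuclei, with the GABA antibody diluted 1:100.
3. Imaging settings and anatomical boundaries will be identical throughout, and the scorer will not know the genotypes.
4. Every reporter cell will be classed as GABA-positive or GABA-negative. This includes the Gad1 intersection, because genetic labelling does not guarantee staining.
5. Each genotype will receive its own entry, showing total and class counts, standard deviations and the number of males.
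6. Within each staining class, we will add the three intersection means and compare the sum with the parent mean from this same staining series. If both sums fit, we will call nesting plausible, since counts alone cannot identify cells. If either clearly exceeds the parent, given the variation between males, we will report the excess and avoid calling the intersections subsets.
7. For each parent male, we will divide the cells positive for both reporter and GABA by all reporter-positive cells, then summarise across males.

Step 7 holds whatever step 6 shows, because its numerator is drawn from the very cells in its denominator. No intersection will be converted to a percentage of the parent or subtracted from it. We will base the knockdown decision on the parent's stained fraction.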